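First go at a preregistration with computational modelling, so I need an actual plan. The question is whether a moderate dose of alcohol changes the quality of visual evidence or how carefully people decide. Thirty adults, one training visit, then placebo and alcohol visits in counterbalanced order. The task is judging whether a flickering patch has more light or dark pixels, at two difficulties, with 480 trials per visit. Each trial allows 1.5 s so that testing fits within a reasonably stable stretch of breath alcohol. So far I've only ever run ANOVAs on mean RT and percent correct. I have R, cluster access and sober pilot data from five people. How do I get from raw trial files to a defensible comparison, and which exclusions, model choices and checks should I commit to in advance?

I'd fit a hierarchical diffusion model, with drift rate measuring evidence quality and boundary separation measuring caution.

1. Build one table with person, visit, treatment, difficulty, stimulus, response and RT, keeping timeouts.
2. Exclude RTs under 200 ms. Exclude participants for under 60% easy-trial accuracy in training or breath alcohol outside a stated range. Avoid trimming slow responses, which could remove the alcohol effect.
3. Start with the wiener family in brms. Let drift vary with difficulty, and let drift, boundary and nondecision time vary with treatment and visit, so motor slowing isn't mistaken for caution. Include participant intercepts and treatment slopes.
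4. If responses approach 1.5 s, model timeouts as censored, which may need custom Stan code. Practised people can demand less evidence as even an unpenalized deadline nears, so fixed bounds could confuse caution with drift. This varies across tasks, so check your pilot. If late accuracy falls toward chance at both difficulties with few misses, prefer collapsing bounds, fitted per person in dRiftDM, with starting height and collapse rate measuring caution under each treatment. Register the other model as a sensitivity check, allowing drift variability in both for that comparison.
5. Simulate and refit about 100 studies each with drift, boundary or no effects, to check that thirty people can distinguish them.
6. Commit to priors, R-hat below 1.01, no divergences, and predictive checks of overall and late accuracy, RT quantiles and timeouts.
7. Report the drift and caution alcohol-minus-placebo contrasts with 95% intervals against a smallest effect of interest, keeping your ANOVAs as secondary analyses.

Record breath alcohol between blocks, and finalise exclusions and fits with treatment labels masked.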